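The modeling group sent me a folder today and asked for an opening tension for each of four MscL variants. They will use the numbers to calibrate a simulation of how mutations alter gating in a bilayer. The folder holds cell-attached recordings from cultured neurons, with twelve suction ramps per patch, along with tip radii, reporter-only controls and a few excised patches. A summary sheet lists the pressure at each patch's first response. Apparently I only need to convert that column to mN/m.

What catches my eye is that every entry is the first response of a patch still attached to a neuron. Such responses are often partial, probably because the cytoskeleton initially resists stretch. They can put a sensitive variant's threshold at almost twice its later value. If I convert that column, the model could be tuned to say that the mutations do nothing. Early responses might suit a model of undisturbed cells, but this one describes channels in a bilayer.

So I need to rebuild the sheet from all twelve ramps.

First I will check that pipettes, ramp rates and rests were matched, and that suction continued through the flickers to around 150 mmHg. Sweeps that never regain baseline come out. With variant and pressure masked, I will sort the rest into partial responses, meaning bursts of small events, and full responses, meaning larger, smoother currents that close sharply on release.

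Next I will read the pressure at each current's onset and average within patch and class. Only the full averages go forward, with cells as replicates. A patch that never converts gets a blank, and too many blanks will mean asking for new recordings.

Then I can apply τ = γ + rP/2, taking adhesion γ as 1.6–3.7 mN/m, r as the tip radius and P as suction at 133 Pa per mmHg. For a 1 µm radius, 90 mmHg would give about 8–10 mN/m. I should send ranges, since both adhesion and radius are approximate.

This approach has little validation across mutants, so I want three checks. Full thresholds should level off with cycle number, excised patches should agree with them, and reporter-only cells should show nothing comparable. I will also attach the partial thresholds, cycles to conversion and unconverted fraction for each variant.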